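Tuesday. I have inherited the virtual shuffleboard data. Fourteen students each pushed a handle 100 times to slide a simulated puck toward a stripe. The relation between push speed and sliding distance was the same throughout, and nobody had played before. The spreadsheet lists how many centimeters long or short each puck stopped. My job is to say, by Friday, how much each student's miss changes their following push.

These numbers come from someone guessing how far a push sends the puck, missing repeatedly on one side, and eventually scattering around the stripe. I want that last phase. If I fit everything, the big opening misses will drag the rate down. A constant-rate state-space model would be driven by those same misses.

Students settle at different times, so I need individual boundaries. I'll take pushes 91–100, estimate their mean error by bisquare robust regression, and note the 95% interval width, 2·t(0.975, n−1)·SE for n pushes. Then I'll try 90–100, 89–100, and onward to 1–100. The narrowest interval picks my window. Simply taking the last thirty could avoid learning too, but may waste stable pushes.

Inside the window I'll robustly fit e[t+1] − e[t] = b0 + b1·e[t] to the errors, recording −b1, its interval, and the pushes included.

I should check that each window plots flat around zero, and distrust very short ones. Independent noise gives roughly one, so I'll compare against shuffled errors and avoid calling this a fraction corrected.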